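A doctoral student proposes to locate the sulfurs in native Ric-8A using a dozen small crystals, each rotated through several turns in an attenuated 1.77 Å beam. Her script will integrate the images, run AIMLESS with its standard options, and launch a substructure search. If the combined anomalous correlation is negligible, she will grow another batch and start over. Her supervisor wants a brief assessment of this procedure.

Treating a standard AIMLESS merge as the verdict on the crystals is common, but for weak Ric-8A data that merge discards signal the crystals provided. It produces virtually no correct sulfur positions, although about nine in ten are recoverable from the same measurements through phenix.scale_and_merge. The student could therefore replace a perfectly adequate batch. She should change the script to send all twelve unmerged sets to phenix.scale_and_merge, keeping those that look featureless alone, and search that output. New crystals should wait until she has seen whether this merge carries signal.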